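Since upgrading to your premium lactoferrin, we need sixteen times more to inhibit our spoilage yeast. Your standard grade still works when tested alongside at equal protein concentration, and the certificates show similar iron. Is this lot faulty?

Probably not, although the premium grade may be less suitable for your yeast. Less refined lactoferrin can contain lactoferrin fragments and other milk proteins that inhibit yeast much more strongly than the intact protein. Further purification removes them, so a lot can meet its specification, have similar iron and still be this much less potent. Processing or storage damage is possible, but less likely.

These checks should distinguish the two:

- Compare fresh solutions of both grades at the same pH. Cloudiness or poor dissolution in the premium grade suggests damage, while much higher conductivity suggests salt is masking its activity.
- Test a second premium lot. If it is equally weak, the difference lies in the grade. If it works, your lot needs investigating and you should request a replacement.
- Compare both grades by SDS-PAGE at 2 and 100 µg per lane, since overloading reveals minor fragments. Extra bands below lactoferrin in the standard grade would support this explanation, though not prove it.
- Pass the standard grade through a rinsed 10 kDa filter and test both portions. Activity in the filtrate shows that something smaller than lactoferrin contributes, although an inactive filtrate is quite likely and doesn't exclude bound or larger fragments.

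For now, I'd return to the standard grade and test each new lot in your product before committing, since these minor components can vary. If you need a more potent ingredient, a lactoferrin hydrolysate is worth trialling, subject to taste and regulatory checks.

Please send us both lot numbers, your storage conditions and your test method, and keep some of each powder sealed for comparison.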